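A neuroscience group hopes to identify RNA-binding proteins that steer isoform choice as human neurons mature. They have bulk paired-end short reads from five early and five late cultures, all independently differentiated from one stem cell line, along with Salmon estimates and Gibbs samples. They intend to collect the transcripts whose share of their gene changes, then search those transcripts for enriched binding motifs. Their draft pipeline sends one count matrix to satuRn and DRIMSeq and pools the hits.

**1. What would a quick run of this pipeline get wrong?**

It would search for motifs in a list that misses real switches and includes false ones. With five cultures per group, satuRn contributes very little, while DRIMSeq contributes too many false discoveries. Any enrichment could then reflect the errors more than maturation. Reads compatible with several isoforms make estimated counts unusually variable, but correcting the common matrix would not save this pipeline. Dividing by quantification overdispersion scarcely improves DRIMSeq and makes satuRn's top ranks less trustworthy. If satuRn is retained, it must receive raw estimated counts.

**2. How should they build the list?**

They should pair divided counts with the rewritten diffSplice, which offers much greater power at this size and controls false discoveries.

- Load edgeR 4.6 and limma 3.64 or later, avoiding diffSpliceDGE.
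- Import the samples with catchSalmon and form `catch$counts / catch$annotation$Overdispersion`.
- Create a DGEList from that matrix with gene identifiers, then run filterByExpr and normLibSizes. Looser filtering would add less dependable hits.
- Fit with glmQLFit, and call diffSplice with the identifiers and the maturation coefficient.
- Select transcripts by FDR from topSplice's t-tests, and use the other tested transcripts as the motif background.

Division also benefits limma, whose voomLmFit allows random blocks or sample weights, though its transcript tests can be slightly liberal. It benefits DEXSeq too, but only DEXSeq's gene-level results should be relied on.

**3. What must they verify before interpreting motifs?**

Support for this approach comes from the developers' simulations of annotated transcripts, and independent results are mixed. The group should plot biological coefficient of variation against abundance with and without division. Highly ambiguous transcripts should settle onto the smooth trend, and the prior degrees of freedom should increase. The t-test P-values should also form a level histogram with a spike only near zero.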